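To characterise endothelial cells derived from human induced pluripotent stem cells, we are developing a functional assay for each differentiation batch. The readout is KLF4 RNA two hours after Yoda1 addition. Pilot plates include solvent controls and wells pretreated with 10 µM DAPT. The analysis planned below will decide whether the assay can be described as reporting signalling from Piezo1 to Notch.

That description will require three criteria to be met. DAPT sensitivity alone is inadequate, since the compound can lower Yoda1-driven calcium influx by approximately 30%, and any calcium-responsive transcript might decline with it.

First, influx must be quantified under every inhibitor. The estimate above has a narrow basis and may not hold for pretreatment or stem-cell derivatives. Parallel fura-2 plates will therefore follow our exact pretreatment schedule. Each baseline-corrected 340/380 trace will be integrated over the same period, sustained phase included, and its agonist-free control subtracted. The deficit is 1 − (inhibited area / solvent area). It will not serve as a correction factor, because RNA output may be nonlinear in calcium.

Second, 5 µM GI254023X must reduce KLF4 induction. This ADAM10 blocker can shut down Notch1 cleavage without a detectable influx deficit, which we will confirm using the calcium plates and a 30-minute blot.

Third, NOTCH1 knockdown must also reduce induction with influx intact, to distinguish Notch1 from other protease substrates.

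If only DAPT has an effect, the assay will not be labelled a Notch readout.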